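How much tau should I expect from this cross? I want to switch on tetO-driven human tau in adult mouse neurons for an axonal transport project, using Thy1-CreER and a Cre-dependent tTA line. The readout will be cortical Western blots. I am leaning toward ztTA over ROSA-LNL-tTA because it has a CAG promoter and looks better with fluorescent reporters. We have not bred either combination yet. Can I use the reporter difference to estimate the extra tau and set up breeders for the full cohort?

Start with ROSA-LNL-tTA, and confirm that the complete cross makes human tau before breeding the cohort. Scaling from reporter performance assumes that excision, tTA production and responder activation will all work in your animals. If one fails, you get nothing.

The relevant precedent is neuronal CreER with tetO-APP. There, ztTA can be silent despite its stronger promoter, while ROSA-LNL-tTA roughly doubles or triples total APP. The evidence is thin and the cause unknown, so tau could rank the lines differently. Pilot both if you can, allowing for zero from either.

Use about four mice each of nontransgenic, tau responder only, converter plus responder, untreated heterozygous triples and tamoxifen-treated heterozygous triples. Induce at around eight weeks, checking tolerability, and harvest a fortnight later. Probe with a human-specific tau antibody and include a lysate known to be positive. Then use an antibody that recognizes both species equally, and divide each tau/GAPDH ratio by the nontransgenic average. The untreated triples reveal leak. If induced animals lack human tau, examine excision and tTA RNA, or change converters.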